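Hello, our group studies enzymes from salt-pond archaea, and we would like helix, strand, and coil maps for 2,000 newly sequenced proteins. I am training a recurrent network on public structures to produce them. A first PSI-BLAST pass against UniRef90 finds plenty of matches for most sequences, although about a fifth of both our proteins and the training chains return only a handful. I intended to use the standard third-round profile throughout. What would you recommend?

For your well-populated families, three rounds may reach too far. The added sequences can have different local structure, which probably weakens the profile as a description of your enzyme. The cost can be a point or so, and it tends to grow with further iteration.

Make the first two profiles together your default. Obtain them from complete sequences using `-num_iterations 2 -save_each_pssm -save_pssm_after_last_round` plus `-out_ascii_pssm`, with room for thousands of matches. Check that both files exist, reusing the first after early convergence. Feed the network all 40 raw log-odds values and the one-hot residue identity.

Because your sparse families are numerous, also try appending the third profile on a subset that includes them. Keep the first in that version too.

The advantage has not appeared in every lab, and it may differ for a recurrent, three-state model. Use validation chains to compare combined and individual rounds, then raw and sigmoid scaling, with multiple seeds and chain-level bootstrapping. Reserve one final evaluation for proteins under 25% identity to everything used in development.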